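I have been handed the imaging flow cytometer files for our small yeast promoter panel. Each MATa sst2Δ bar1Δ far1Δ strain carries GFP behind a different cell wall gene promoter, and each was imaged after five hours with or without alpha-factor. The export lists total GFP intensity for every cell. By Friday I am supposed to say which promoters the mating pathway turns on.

I can't just rank treated/untreated ratios. In sensitized strains, pheromone can raise reporter per cell roughly three- to fourfold whatever the promoter, even without FAR1, and a camera sees that protein too. Titrating or deleting STE12 won't help, since this boost depends on both dose and Ste12.

I need another run that includes matched PGK1 and TDH3 promoter reporters and untagged cells. Keeping shmoos, I'll subtract treatment-matched autofluorescence, divide by linear side scatter, then calculate treated/untreated. Provided both controls land near one, I'll shortlist promoters clearly above them for mRNA confirmation.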